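A week after receiving one mammary cell, a well of gel may look empty yet hold a small clone that forms colonies when replated. Counting visible organoids therefore misses progenitors with modest output.

Likewise, electrophysiologists identify proton currents by their size and the voltage at which they reverse. In tiny immune-suppressing cells from tumours, currents are faint and electrical leak shifts that voltage, so valid recordings would probably be rejected. Both tests demand something that only typical positives possess.

Exercise.

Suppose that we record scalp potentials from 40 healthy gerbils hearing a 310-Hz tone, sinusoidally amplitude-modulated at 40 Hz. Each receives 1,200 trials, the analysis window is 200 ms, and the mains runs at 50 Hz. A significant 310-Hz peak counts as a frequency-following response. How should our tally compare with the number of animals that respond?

Solution. One signature stands for the whole phenomenon, so real cases lacking it will be scored as absent. The 310-Hz carrier peak corresponds to the visible organoid or the textbook reversal voltage. But this sound also contains sidebands at 270 and 350 Hz, and locking to either is frequency following too.

Healthy people occasionally show a detectable response only at a sideband, possibly because neural sources cancel at the carrier. Suspect a low tally in gerbils too, although only testing their sidebands will tell.

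Count a response at the carrier or an uncontaminated sideband. Discard 350 Hz, a mains harmonic. In every animal, divide the power at 270 and at 310 Hz by the mean of 20 neighbouring noise bins. Accept either ratio above 4.05, which allows for two tests, and write "not detected" only when both fail.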